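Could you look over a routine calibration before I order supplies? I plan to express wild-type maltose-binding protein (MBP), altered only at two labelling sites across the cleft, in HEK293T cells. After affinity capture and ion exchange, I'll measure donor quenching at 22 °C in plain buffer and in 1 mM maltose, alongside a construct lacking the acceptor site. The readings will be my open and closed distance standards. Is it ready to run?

Most people would worry about nonspecific quenching, but your construct without the acceptor site corrects for that. My concern is that you define one state by what you haven't added, in material that comes out of living cells. Whenever the source can furnish an equivalent of the additive, the blank may be treated already, and the addition seems to do little. Cell pharmacologists meet this when a drug that blocks a lipid-making enzyme looks weak, possibly because the culture serum supplies the lipid anyway.

Your supplier would be the HEK293T cell, and your compromised blank the sample in plain buffer. Expect both samples to read closed. Across the cleft, that could make your "open" distance about 8 Å too short.

So I wouldn't run it yet. MBP with a wild-type pocket can purify from these cells already closed, apparently holding a host ligand that survives extensive washing and ion exchange. The evidence is limited and the ligand unidentified, but maltose's micromolar affinity says nothing about how readily another molecule leaves. Introduce W340A to weaken the pocket. This raises the maltose Kd from about 2 µM to 280 µM, so replace your 1 mM maltose, which would fill only 78% of sites, with 10 mM, which fills 97%. Titrate the labelled mutant, and assign the open structure only once you see a saturable change of roughly the predicted size.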